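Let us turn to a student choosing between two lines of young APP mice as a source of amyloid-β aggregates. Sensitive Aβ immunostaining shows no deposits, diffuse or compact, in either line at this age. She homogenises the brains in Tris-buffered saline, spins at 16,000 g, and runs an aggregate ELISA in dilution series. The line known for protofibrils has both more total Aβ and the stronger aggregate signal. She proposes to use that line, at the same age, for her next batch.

She should go ahead. Tissue choice becomes tricky when brains contain abundant diffuse plaques, because homogenisation probably releases fragments that stay suspended at 16,000 g. A line with little total Aβ can then lead at that speed and trail at 100,000 g. But look at her sections: neither line has deposits, so there is no plaque reservoir to disperse. Her readings can be taken in the ordinary way, as comparing aggregates extracted before plaques form. She should use the protofibril line, keep the preparation unchanged and dilute to her target signal.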